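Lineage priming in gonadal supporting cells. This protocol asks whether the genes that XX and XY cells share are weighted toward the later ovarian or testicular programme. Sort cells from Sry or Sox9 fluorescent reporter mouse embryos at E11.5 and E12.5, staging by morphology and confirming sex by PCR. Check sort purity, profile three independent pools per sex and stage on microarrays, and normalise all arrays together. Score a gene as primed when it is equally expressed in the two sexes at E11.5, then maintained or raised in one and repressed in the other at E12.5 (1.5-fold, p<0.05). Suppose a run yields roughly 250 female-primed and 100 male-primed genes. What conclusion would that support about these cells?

If this result were misleading despite good purity and correct sexing, I would first suspect the baseline. Sry is active before E11.5, so the XY cells have already started to differentiate, and your controls would not reveal that. However, your definition admits only genes that are still equally expressed, so early responders mostly drop out. To conceal a balanced starting state, roughly 150 more male-primed than female-primed genes would need to have been lost this way. Those would be shared genes already diverging towards male expression by E11.5. Divergence is still limited at that stage, and newly induced testis genes were never primed in the first place. Early XY repression also removes ovarian genes from your list, which would understate the female bias. Timing could alter the counts, but is unlikely to create the whole excess.

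The other step that a purity check cannot assess is whether the reporters select equivalent cells. If the early sort included another lineage that the Sox9 sort excluded, its transcripts could look repressed in XY cells and be scored as female-primed. But Sry-expressing precursors become the Sox9-positive Sertoli cells, and the Sry reporter marks their counterparts in XX gonads. A mismatch would have to account for about 150 of your 250 genes to erase the difference. That seems unlikely, and it would probably show up as a conspicuous block of interstitial, endothelial or germ cell markers in the list.

I would conclude that E11.5 supporting cells express elements of both later programmes, with a bias of about 2.5 to 1 towards the ovarian one, or 71% of primed genes. Becoming a Sertoli cell therefore involves substantial repression of shared genes that XX cells retain. This supports female-biased transcriptional priming at the stage sampled, without showing that the cells are committed to an ovarian fate or that ovarian development is passive.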